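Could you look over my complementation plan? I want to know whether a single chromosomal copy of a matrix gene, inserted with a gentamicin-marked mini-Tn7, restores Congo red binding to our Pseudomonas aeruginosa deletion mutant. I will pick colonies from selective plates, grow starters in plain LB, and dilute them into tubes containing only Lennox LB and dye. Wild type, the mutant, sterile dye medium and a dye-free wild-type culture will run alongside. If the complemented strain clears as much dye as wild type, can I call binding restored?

The standard approach treats dye missing from the supernatant as bound, and its weakness is that precipitated dye goes missing too. That matters when the LB contains gentamicin, which precipitates Congo red according to informal laboratory experience. Your gentamicin stays back on the selection plates. The colonies pass through plain broth and then into tubes holding only LB and dye, so the ordinary interpretation applies.

Grow the tubes with 40 µg/mL Congo red for 3 days at 37°C without shaking. Break up the cultures by vortexing and pipetting, centrifuge for 5 minutes at 14,000 g, and measure each supernatant at 490 nm. Take the dye-free wild-type reading away from each sample to obtain the absorbance of the remaining dye. The difference between the sterile medium and that value, expressed as a percentage of the sterile medium, is the amount bound.

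Go ahead with the design you have. When the mutant binds less and the complemented strain matches wild type, report that the chromosomal copy restores Congo red binding.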